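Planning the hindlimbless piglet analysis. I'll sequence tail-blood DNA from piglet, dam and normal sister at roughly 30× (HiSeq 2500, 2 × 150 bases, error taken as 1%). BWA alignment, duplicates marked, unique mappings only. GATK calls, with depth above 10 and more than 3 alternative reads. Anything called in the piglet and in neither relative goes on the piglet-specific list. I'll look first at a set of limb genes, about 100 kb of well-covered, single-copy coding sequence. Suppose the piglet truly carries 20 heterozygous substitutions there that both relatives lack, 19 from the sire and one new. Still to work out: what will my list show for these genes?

Let's follow the sample from tail to list and see what could add to our 20 variants or remove them. We start with blood, which can contain a littermate's cells if placental circulations have joined. To erase a variant, the piglet's cells would need to make up roughly a quarter or more of the sister's blood, enough for her to be called too. Such sharing is uncommon in pigs, and nothing here points to it. Ordinary collection and extraction leave the sequence intact, while duplicate marking stops an amplified damaged molecule from counting repeatedly.

Next we have sequencing error. At 1%, a particular wrong base appears about once in 300 reads. The chance of four matching errors among 30 reads, allowing for three possible wrong bases, is roughly one in 100,000. Across 100 kb, we therefore expect about one site to clear the read-count threshold by chance. But GATK must also call it, and four error-grade reads out of 30 are poor evidence for a heterozygote, so it will usually be rejected. We should be left with less than one false call on average.

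Now we can look at losses through sampling. A real heterozygote gives about 15 alternative reads, and the chance of three or fewer at 30× is only about four in a million. Unique mapping costs us little in single-copy sequence. The same arithmetic makes it unlikely that we miss a shared variant in a relative and wrongly label it private.

So we expect the list to show about 20 heterozygous substitutions in these genes, very likely all the real ones, with perhaps an occasional extra recognisable by its low allele fraction. The 19 paternal variants and the one new mutation will look alike. Picking out the new one would take genotyping the sire at those sites.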